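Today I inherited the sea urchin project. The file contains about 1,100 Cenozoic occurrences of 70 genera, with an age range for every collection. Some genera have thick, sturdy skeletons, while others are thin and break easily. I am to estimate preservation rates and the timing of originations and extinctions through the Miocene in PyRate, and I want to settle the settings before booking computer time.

The usual choice is the default Metropolis-Hastings sampler with -mG, which lets preservation vary among lineages, and its weakness is speed. With thousands of taxa, people have to switch to Gibbs sampling, and keeping -mG can then cause false convergence. Every replicate looks steady, yet their preservation rates are far apart. That is why large Gibbs analyses leave the option out.

I have 70 genera, though. The default sampler should handle them comfortably, so the troublesome combination never arises. Dropping -mG would only throw away a sensible description of my sturdy and fragile urchins. I'll go ahead as usual.

First, I'll retain occurrences from before and after the Miocene, so that the edges of my window don't masquerade as originations and extinctions. I'll generate ten dating replicates, with all fossils from a collection receiving the same random age within its range.

Next, -PPmodeltest will pick the preservation model. If it favours rates that shift through time, I'll use stage boundaries and -pP 1.5 0, which estimates the prior's rate from the data.

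Then I'll run Metropolis-Hastings with -mG on every replicate. Ten million iterations with the first tenth discarded is a reasonable start, and I'll continue until no effective sample size remains at or below 200. I'll inspect the traces and plot all ten sets of preservation rates together, as I would for any replicated analysis. Should one stand apart, fresh chains on its ages will help me tell a dating effect from poor mixing.

Once the runs have converged, I'll combine their samples after burn-in and report the rates and times with credible intervals. I have no second sampler to validate, and no need to pass times through -ginput to LiteRate, since that step makes up for resolution lost under Gibbs sampling. The methods section will say that preservation was allowed to differ among genera.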